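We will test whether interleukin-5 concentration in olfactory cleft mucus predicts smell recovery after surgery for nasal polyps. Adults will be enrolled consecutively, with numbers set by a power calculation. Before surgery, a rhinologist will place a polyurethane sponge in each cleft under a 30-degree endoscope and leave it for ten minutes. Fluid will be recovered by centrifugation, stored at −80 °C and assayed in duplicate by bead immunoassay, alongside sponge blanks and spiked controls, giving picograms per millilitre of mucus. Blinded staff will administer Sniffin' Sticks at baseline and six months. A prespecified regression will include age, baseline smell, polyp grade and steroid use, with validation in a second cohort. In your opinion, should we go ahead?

The main way this study could mislead is if the measured concentration reflected the collection process more than the patient's inflammation. Lavage would introduce an unknown dilution, but a sponge followed by centrifugation recovers mucus directly, so picograms per millilitre is a meaningful unit. Ten minutes of contact may provoke some secretion or plasma leakage, which blanks and spikes would not reveal. With a fixed collection time, however, this is more likely to weaken an association than to create one.

Placement is another concern, because polyps can narrow the cleft and leave the sponge partly sampling polyp surface. Interleukin-5 might then stand in for disease bulk. Endoscopic placement limits that error, and polyp grade and baseline smell are already in the model. Moreover, the aim is prediction, so the marker can be useful even if some of it originates in neighbouring polyp tissue.

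Adsorption to polyurethane and interference from viscous mucus could distort the immunoassay, but the spiked controls and sponge blanks are suited to exposing recovery and background problems. Storage at −80 °C is appropriate, and interleukin-5 is often readily measurable in polyp disease.

On the clinical side, steroids can lower interleukin-5 and improve smell, while patients with the worst initial scores have the most room to improve. Including steroid use and baseline smell addresses both issues. Postoperative treatment and early recurrence will add variation, but they are part of the course that a preoperative marker must predict through. A relationship peculiar to one rhinologist's technique or one group of patients should weaken in the second cohort.

I would go ahead as planned. I am fairly confident that none of these risks warrants a change, and that the study can fairly test whether interleukin-5 adds predictive information at six months, although it would not establish that the cytokine causes the outcome.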